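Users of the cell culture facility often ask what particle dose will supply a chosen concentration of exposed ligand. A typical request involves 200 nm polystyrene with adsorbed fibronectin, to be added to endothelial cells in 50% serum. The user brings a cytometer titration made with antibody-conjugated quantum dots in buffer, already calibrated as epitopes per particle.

Most people divide the desired epitope concentration by the buffer count, but that count can overstate access in serum ten- to twentyfold.

1. Start near 10¹¹ particles/mL, because detection requires many per event.
2. Titrate probe in buffer and fibronectin-depleted 50% serum, verifying depletion to exclude competition. Read unwashed under identical conditions.
3. Label serum-exposed, washed particles in buffer to check retention. Read prelabelled particles in serum to exclude quenching.
4. Calculate doses from the calibrated serum plateau, because it reflects culture conditions. Test receptor binding separately, since antibody access cannot prove it.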